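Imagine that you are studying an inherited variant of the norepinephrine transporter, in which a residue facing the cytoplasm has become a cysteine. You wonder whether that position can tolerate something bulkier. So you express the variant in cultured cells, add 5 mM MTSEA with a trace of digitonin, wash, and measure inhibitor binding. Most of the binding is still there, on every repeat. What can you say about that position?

You can say very little so far. The loss you see is a product of how many transporters were modified and how much modification hurts each one. Modify a quarter of them, abolish their binding entirely, and three quarters of your signal remains. You may have read that MTSEA crosses membranes, but even this much can leave an inward-facing cysteine untouched.

So you turn two dials. Step the digitonin from zero to beyond 25 micrograms per milliliter, and at each step give five minutes of MTSEA, from one micromolar to five millimolar. Wash, then divide specific binding by that of cells given the same detergent alone. Does inhibition grow with detergent? Then the membrane was in your way.

Settle on the smallest dose that gives maximal inhibition, and confirm that binding survives the detergent itself. Uptake will not. We know too little to predict that dose across cell lines, so find your own. Check that the transporter without this cysteine reacts far more slowly. You may consider the position tolerant only when binding persists and turning either dial further changes nothing.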